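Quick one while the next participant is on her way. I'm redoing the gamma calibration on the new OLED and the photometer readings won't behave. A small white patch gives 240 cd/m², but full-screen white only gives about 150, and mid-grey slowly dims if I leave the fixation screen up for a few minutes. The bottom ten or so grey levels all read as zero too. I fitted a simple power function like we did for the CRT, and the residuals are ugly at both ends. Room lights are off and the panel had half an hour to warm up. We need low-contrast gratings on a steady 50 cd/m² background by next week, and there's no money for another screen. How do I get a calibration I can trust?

Calibrate around your 50 cd/m² background and use a lookup table. OLEDs limit brightness on large bright areas and dim static images, so a power function won't fit.

1. Use SDR, disable energy saving, dynamic contrast and logo dimming, then lower brightness until small and full-screen whites match, probably around 100 to 120 cd/m².
2. Measure a grating-sized patch on your background in random order, sampling every level near 50, and interpolate. Ignore the zeros, since your gratings never get that dark.
3. Use 10-bit output or dithering, because one 8-bit step here is about 1% in luminance.
4. Log luminance through a mock session. If it still sags, insert a changing screen of equal mean luminance between short blocks.

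Finally, measure your grating's peak and trough levels to confirm the contrast.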